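Face-adjustment experiments are meant to find the body weight that observers consider most attractive. Women given frontal photographs of men choose slimmer settings, even when the transformation is rebuilt from different faces. Given two-view 3D models, they don't, for reasons still unknown. So adjustments within one format can leave you quite unaware of how much the format itself decides.

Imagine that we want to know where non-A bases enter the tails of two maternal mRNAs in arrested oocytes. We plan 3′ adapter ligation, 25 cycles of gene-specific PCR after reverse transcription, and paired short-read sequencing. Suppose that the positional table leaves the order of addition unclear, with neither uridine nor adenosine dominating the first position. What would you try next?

Many of you will suggest stricter trimming or another sequencing lane. Both stay inside one measurement format, and whatever it imposes on the answer may simply come back with smaller error bars. Retrimming is like rebuilding the face transformation while still showing photographs. We could end up convinced that there are two equally common classes of tail, when one is actually rare.

Here is something the faces couldn't tell you. A near tie between uridine and adenosine at the tail's start can appear in ligation-PCR amplicons while other methods find hardly any enrichment. We don't know the cause, and we have no perfect reference method.

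So our next move is a fresh library of a different kind, since the old reads cannot vouch for themselves. Sequence ribodepleted RNA from arrested oocytes and find a few dozen junction reads for each transcript. Direct RNA sequencing adds an unamplified view, though its scattered uridines may be miscalls. Ask separately whether non-A bases occur, how often, and where. Return to the order of addition only if junction uridine survives that comparison.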